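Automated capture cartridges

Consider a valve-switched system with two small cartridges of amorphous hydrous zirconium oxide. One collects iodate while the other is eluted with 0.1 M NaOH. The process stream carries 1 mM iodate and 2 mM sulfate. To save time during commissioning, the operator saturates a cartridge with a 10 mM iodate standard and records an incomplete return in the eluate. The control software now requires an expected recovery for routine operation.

The value entered must come from cartridges loaded with the process stream. A concentrated standard without competitors leaves an alkali-resistant residue that largely disappears when the feed is more dilute and contains sulfate. Entering the commissioning percentage would therefore tend to understate recovery, and entering a fixed loss per cartridge would be worse, because routine loading is several times smaller.

Install a fresh cartridge and run the stream at its normal pH until the outlet iodate settles at the inlet level. For each fraction, multiply its volume by the inlet concentration minus the outlet concentration. Add these products, including negative ones caused by displacement, to obtain the amount bound. After a short rinse, collect NaOH eluate until iodate is negligible. Recovery is the amount eluted divided by the amount bound.

Program a rinse followed by 0.1 M HCl until the pH is unchanged across the cartridge. Run several cycles, logging the first separately. Later recoveries should approach 100%.

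Sulfate plausibly competes for the irreversible sites, but the mechanism remains uncertain. If cartridges will stand loaded for long periods, test that delay too.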